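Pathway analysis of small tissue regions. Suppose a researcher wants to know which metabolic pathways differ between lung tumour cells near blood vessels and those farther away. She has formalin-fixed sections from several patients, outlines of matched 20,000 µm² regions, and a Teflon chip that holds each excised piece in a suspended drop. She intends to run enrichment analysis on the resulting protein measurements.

A pathway can be assessed only if enough of its members are detected, which makes the extraction buffer decisive. Low-input convention suggests adding the detergent DDM. On this chip, however, adsorption is probably already slight, and increasing DDM tends to shrink coverage.

She should begin with 13 µL of 25 mM TEAB alone. The chip is inverted over a prechilled plate, heated for 40 minutes on an uncovered 90 °C block, and cooled for five. Each hanging drop is digested with 2.5 µL of 10 ng/µL trypsin/Lys-C for an hour at 37 °C. After receiving 1 µL of 10% formic acid, it is spun into a conditioned C18 tip at 800 × g for a minute. Searches omit fixed cysteine alkylation.

Because reports conflict, anyone adopting this recipe should compare it against added DDM, using blanks and at least five matched regions per separately searched condition.

Enrichment then follows from within-patient differences, with the reliably quantified proteins serving as the background.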